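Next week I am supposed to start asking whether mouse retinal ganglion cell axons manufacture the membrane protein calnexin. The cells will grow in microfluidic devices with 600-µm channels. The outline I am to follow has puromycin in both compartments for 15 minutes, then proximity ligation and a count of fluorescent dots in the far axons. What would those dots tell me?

Dots arise where antibodies against puromycin and my target bind close together, marking where labelled protein sits at fixation. Its origin is another matter: in rat cortical neurons, somatic-only puromycin yields axonal Rtn-1C dots across 750-µm grooves within 15 minutes. For retinal calnexin, that is unestablished.

I'll start with 1.8 µM puromycin on axons alone for 15 minutes, fixing immediately. Pretreating axons with 40 nM emetine for 90 minutes will define background. I'll pulse sister devices somatically and image both sides throughout. I'll call synthesis local if axon-only signal beats background with cell bodies virtually blank.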